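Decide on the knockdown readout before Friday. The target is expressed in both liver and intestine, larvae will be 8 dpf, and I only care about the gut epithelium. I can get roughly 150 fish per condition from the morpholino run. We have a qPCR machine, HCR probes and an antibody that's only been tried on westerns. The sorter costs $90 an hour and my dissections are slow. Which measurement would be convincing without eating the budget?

Measure knockdown in a small number of dissected guts and skip the sorter for now. Whole larvae would mix in liver signal, while sorting adds cost and cell loss. The assay depends on the morpholino type.

- For a splice blocker, use RT-qPCR across the normal exon junction on three pools of 10 guts per condition, normalised to eef1a1l1 and rpl13a. A gel with flanking primers, followed by sequencing, will show whether the altered product is frameshifted.
- For a translation blocker, run a western on three pools of about 20 to 30 guts, normalised to total protein. That uses the antibody where it has been tried, and neither qPCR nor HCR can show blocked translation.

If you deliver by soaking, expect partial knockdown only in the mid-intestinal enterocytes that take up oligo by pinocytosis. Trim the guts to that segment, since the rest dilutes the effect.

At around three minutes a gut, the RNA version takes three hours for two conditions, and the western takes six to nine. Split that with a colleague, alternate conditions and put guts straight into lysis buffer on ice. Fasting the larvae overnight will clear the food. Checking fabp10a against fabp2 in RNA from a few guts per batch will reveal liver carryover.

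Dissected gut still includes muscle and other cells, so fix 15 larvae per condition for HCR to confirm that intestinal expression is epithelial. HCR could become the main readout only if the mis-spliced RNA is degraded, because the probes will otherwise still bind it.

If dissection proves too slow for the western, try the antibody on cryosections, using liver as a reference for staining. You'd need target-specific loss of signal, ideally in crispants, to trust it. Sorting is only worthwhile if HCR shows substantial expression outside the epithelium or a splice blocker soak gives an unclear result. For the latter, use fluorescein-tagged target and control oligos and sort positive cells from 50 to 100 guts each.

Before Friday, check the morpholino type, time ten practice dissections and test whether that material gives a usable Ct or band. If the morpholino goes in at the one-cell stage, also collect larvae at 3 dpf, since knockdown may have faded by day 8. If it has, soaking at 20 µM from 6 to 8 dpf is an option for that segment. The final result needs repeating on independent clutches.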